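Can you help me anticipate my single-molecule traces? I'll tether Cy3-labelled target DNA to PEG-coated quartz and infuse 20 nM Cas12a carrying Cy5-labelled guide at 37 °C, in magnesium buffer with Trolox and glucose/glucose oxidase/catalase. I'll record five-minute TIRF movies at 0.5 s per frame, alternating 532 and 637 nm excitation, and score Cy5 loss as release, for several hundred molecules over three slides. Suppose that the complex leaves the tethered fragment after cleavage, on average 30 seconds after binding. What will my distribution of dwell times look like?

A Cas12a complex arriving at the surface recognises the PAM, forms an R-loop, cuts the non-target strand, cuts the target strand and then leaves. Cas12a normally retains the PAM-proximal product, so the assumed departure fits a tether on the PAM-distal side. That remnant lacks a PAM and should not support another long binding event.

Throughout its stay, the complex is illuminated, and Cy5 bleaching would look like release. To shorten the mean by a quarter, the bleaching lifetime would have to be only about 90 seconds. With Trolox, oxygen scavenging and the modest power needed for half-second frames, a few minutes or longer is plausible. As a rough example, a 300-second lifetime would reduce 30 seconds to 27. Catalytically inactive Cas12a under identical illumination would provide the correction.

The complex also sits in buffer in which glucose oxidase produces acid. This could slow cleavage after prolonged exposure to air, but should matter little over five minutes in a fresh, well-buffered, closed channel. Waiting matters more for the DNA, since each target reacts only once and cleavage begins on infusion. Recording should therefore start before the enzyme arrives, with a fresh channel for each movie.

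The distribution should be right-skewed, with a mean near 30 seconds or slightly below, and a roughly exponential tail that is mostly gone by 90–120 seconds. If one step dominates, it will look nearly exponential, with a median around 21 seconds. If the sequential steps have comparable rates, very short dwells will be scarce and the histogram will rise to a peak before decaying, at about 15 seconds for two equal steps. Brief unproductive encounters may add a spike in the first frames. The frame rate and movie length are adequate, provided complexes still bound at the end are treated as censored.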